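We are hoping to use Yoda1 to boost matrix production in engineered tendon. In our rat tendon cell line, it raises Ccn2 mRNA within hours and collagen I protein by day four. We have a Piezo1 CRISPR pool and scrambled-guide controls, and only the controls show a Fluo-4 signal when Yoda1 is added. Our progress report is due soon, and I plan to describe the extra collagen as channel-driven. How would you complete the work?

A quick report could overstate the channel's share of that collagen. Fluo-4 covers minutes, while four days gives Yoda1 time to act through other routes. Deleting Piezo1 often does abolish effects that late, but proteins can keep responding even when calcium is silent and early transcripts are blunted. Results are mixed across labs, so find out what your tendon cells do.

1. Run the whole treatment in knockout and scrambled cells together, with vehicle for every harvest, on at least three independent occasions. This matters most. Compare their baseline collagen as well.
2. Genotype the pool and use early passages. At each passage, verify that calcium stays flat up to your highest Yoda1 concentration.
3. Show that the knockout remains responsive, using ATP for calcium and an unrelated inducer such as TGF-β for collagen.
4. Collect early RNA and day-four protein across several doses. A smooth dose response cannot establish specificity, since other targets respond to dose too.
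5. Give each readout its own retained fraction: R = log(treated/vehicle in knockout) / log(treated/vehicle in control). Zero is fully dependent and one is independent. For illustration, a fourfold control increase and a twofold knockout increase would give 0.5. Include a confidence interval, because weak control responses make R erratic, and test the genotype-by-treatment interaction with experiment as a block.
6. Repeat with Piezo1 siRNA, and use BAPTA-AM to ask whether the early transcript needs calcium.

In the report, rely on conditions with strong control induction and low R, and credit the channel only with what deletion removes. Leftover collagen induction proves neither failed editing nor off-target action. Pools can harbor functional cells, so settle that question in validated null clones. Whatever remains with Yoda1 may not apply to mechanically loaded tendon.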